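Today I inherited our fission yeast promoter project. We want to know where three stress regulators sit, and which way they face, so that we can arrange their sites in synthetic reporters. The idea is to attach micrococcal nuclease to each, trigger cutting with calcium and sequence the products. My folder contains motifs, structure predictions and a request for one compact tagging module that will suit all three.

Compactness could cost me a whole map. Dropping to eight linker residues needn't tighten anything, and a fusion whose terminus stands away from DNA may never cut. I'll put about 33 residues, counting 3×FLAG, ahead of the enzyme, and try for one-sided cuts by tagging each regulator's DNA-facing end. Positions and directions will come from roughly 30 seconds in calcium. Later peaks lacking good motifs could be nonspecific, so they'll need separate confirmation. This default has only slim budding yeast support, so I'll pilot both lengths for each regulator.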